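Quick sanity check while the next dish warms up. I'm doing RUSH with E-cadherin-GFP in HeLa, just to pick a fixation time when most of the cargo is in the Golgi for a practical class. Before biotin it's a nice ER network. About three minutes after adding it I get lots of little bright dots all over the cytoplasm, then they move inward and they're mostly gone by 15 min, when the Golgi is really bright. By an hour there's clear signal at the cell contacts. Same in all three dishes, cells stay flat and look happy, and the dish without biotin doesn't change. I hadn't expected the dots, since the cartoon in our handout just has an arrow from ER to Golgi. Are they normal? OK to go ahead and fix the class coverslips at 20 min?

Yes, the dots are normal, and 20 min is a sensible time to fix. They're almost certainly cargo concentrating at ER exit sites, then travelling inward along microtubules in ER-to-Golgi carriers (the intermediate compartment, or ERGIC). Biotin releases the cargo all at once, so you can see the steps that your handout's arrow skips.

Your Golgi is already bright at 15 min, so anywhere from 15 to 20 min should work. If you can see carriers leaving it by 20 min in the next dish, go with 15.

For the class coverslips, I'd do the following:

1. Add biotin in prewarmed medium at the concentration you've been using (40 µM is usual), and keep the cells at 37°C, since cooling slows transport. Stagger the additions so that every coverslip gets the same time.
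2. Fix in 4% paraformaldehyde in PBS for 15 min at room temperature, then wash three times in PBS. This preserves GFP better than methanol.
3. Check one coverslip on the class microscope before doing the whole batch. You want a bright patch beside the nucleus, with little ER or surface signal.
4. Mount in antifade with DAPI and store in the dark at 4°C, ideally using the slides within a week or two. Make a few spares, as some will get cracked or bleached.

If you have enough cells, also fix a set without biotin, one at about 5 min and one at 60 min. Students can then put the ER, dots, Golgi and cell contacts in order themselves. Point them to moderately bright cells, because the highest expressers often keep some cargo in the ER.

It's also worth saving a movie from the dish that's warming up and adding the dots to the handout, since the students are likely to ask the same question.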